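Can a protein seem more phosphorylated without gaining any phosphate? Treat cultured cells with the inhibitor CHIR99021, and the total amount of its target, GSK3β, can fall, for reasons nobody knows. If the total halves while the phosphorylated band holds steady, their ratio doubles. Whenever treatment reaches the bottom of a fraction, a motionless top looks like a response.

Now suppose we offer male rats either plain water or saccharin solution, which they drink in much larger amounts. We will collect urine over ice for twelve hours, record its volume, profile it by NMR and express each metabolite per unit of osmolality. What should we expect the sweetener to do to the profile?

Notice that our treatment moves the divisor. Osmolality stands where total GSK3β stood, and any signal that fails to dilute is our steady band. Should osmolality drop to a third, that signal will triple on paper, and we might announce that saccharin disturbs metabolism. I can't tell you which rat metabolites will behave this way, so we have to look.

On the blot, you can turn to an independent loading control. Here, turning to creatinine won't help, because it dilutes too. You must show, before dividing, that each metabolite is still measurable in the wateriest samples and that it tracks osmolality. Check those spectra for fits to noise, and count unquantifiable values in each group. Then plot log concentration against log osmolality, within groups as well as overall. A slope near one supports division, while a flat, narrow band belongs outside the normalised table. Finally, if the collections are complete, multiply concentration by volume and see whether excreted amounts support your hits.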